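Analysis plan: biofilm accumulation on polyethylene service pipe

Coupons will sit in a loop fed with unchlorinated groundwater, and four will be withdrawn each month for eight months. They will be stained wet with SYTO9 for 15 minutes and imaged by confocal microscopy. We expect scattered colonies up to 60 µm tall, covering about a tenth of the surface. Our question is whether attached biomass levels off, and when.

Confocal biovolume arises from counting voxels bright enough to pass a threshold. Even in sparse, thin biofilm, large clusters may stain only at their surfaces, so biovolume can stay flat while cells multiply severalfold. Replicates share this error.

We will therefore halve every coupon. One half will be sonicated for three minutes in filtered, chlorine-free water, scraped and rinsed. The pooled liquid will provide flow cytometric counts (SYBR Green I, without and with propidium iodide) and intracellular ATP (total minus 0.1 µm filtrate). Each concentration will be multiplied by pooled volume and divided by sampled area.

The other half will be imaged, with staining first extended on mature spare coupons until interiors stop brightening. Every month we will inspect XZ and YZ sections through the largest clusters. Hollow clusters will make biovolume a lower bound, reported beside a value with outlines filled, since dark cores could also be real cavities.

We will declare a plateau only if counts and ATP also level off. If they rise while clusters look hollow, they will define the trend.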